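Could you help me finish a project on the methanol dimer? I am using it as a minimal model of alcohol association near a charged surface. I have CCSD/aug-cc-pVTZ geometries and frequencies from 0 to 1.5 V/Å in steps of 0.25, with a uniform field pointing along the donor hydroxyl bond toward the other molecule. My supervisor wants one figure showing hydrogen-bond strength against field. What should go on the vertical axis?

Most people would reach for the H···O distance or its force constant. However, a contact can hold its length while binding increases, and a force constant describes the curvature of the well rather than its depth.

Put binding energy on that axis. Optimize a lone methanol at each of your fields, with its dipole aligned, then obtain CCSD(T) energies at the basis set limit for monomer and dimer. Plot D(F) = 2E_methanol(F) − E_dimer(F). Matching the fields matters most, because a zero-field reference credits the bond with stabilization that separate molecules would enjoy anyway. Say in the caption that D includes deformation and reorientation costs.

For support, overlay the donor O–H shift, ν(F) − ν(0), with the lone molecule's shift as a control. A growing red shift should qualitatively follow binding above roughly 0.5 V/Å. Around that value it can appear even though binding is flat or slightly weaker, so believe D if they differ. That threshold rests on a few simpler dimers, and you should use your finer grid to locate methanol's own onset.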